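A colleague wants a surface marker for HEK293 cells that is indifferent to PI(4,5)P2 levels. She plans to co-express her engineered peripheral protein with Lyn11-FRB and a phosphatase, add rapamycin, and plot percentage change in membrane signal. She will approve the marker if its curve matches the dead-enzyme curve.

The plan needs cells without Lyn11-FRB. In COS-7 cells, that anchor itself lowers at least one protein's membrane localization. Whether it does so here needs checking, and percentage changes between two anchor-bearing groups cannot show it.

She should compare raw 100 × M/(M + C), from mean membrane and cytosolic intensities, with and without anchor before dosing, matching expression, DNA load and timing. If it falls, matching curves are inconclusive. Approval should then await an anchor-free comparison of constitutively active 5-phosphatase IV, inactive enzyme and marker alone at 14 hours.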